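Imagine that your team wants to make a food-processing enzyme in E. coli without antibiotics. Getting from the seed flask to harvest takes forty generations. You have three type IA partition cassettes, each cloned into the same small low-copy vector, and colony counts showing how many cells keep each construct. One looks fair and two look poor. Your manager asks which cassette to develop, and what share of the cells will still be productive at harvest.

Ordinarily you would rank those counts and extrapolate, but you might discard your best cassette. Its ParB could be spreading from parS and silencing replication genes. So rebuild first. Bracket each cassette with strong lac operators, keep all other genes outside, and add lacIq to the backbone. Remember that last part, because operators need plentiful LacI to form a barrier. Leave out inducer. This fix has had little testing, so remeasure with and without lacIq, alongside matched empty vectors. Then choose, and forecast from forty-generation retention in the design you will actually use.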